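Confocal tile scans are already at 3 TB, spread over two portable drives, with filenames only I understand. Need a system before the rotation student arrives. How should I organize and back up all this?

I'd put everything in one master location on your institution's backed-up server, with a second copy elsewhere and a spreadsheet indexing the scans. Ask IT for about 10 TB to allow for growth, and confirm that they keep versioned, off-site backups. If the portable drives hold your only copies, buy a 12 TB or larger desktop drive and copy both onto it now, before tidying anything. Use rclone or FreeFileSync and verify by checksum or file content.

Organize by project, then by experiment, with folders named like 2025-03-12_E042_Sox9-HCR. Inside each, keep raw, processed and analysis folders, plus a short README pointing to the protocol and notebook entry. Keep the native microscope files, since they hold the acquisition metadata, and make them read-only. For new scans, use a pattern like E042_emb03_E13p5_20x_01, with no spaces.

Don't rename the old files, because that can break multi-file datasets and links to your notes. Move each dataset intact into its experiment folder and decode it in the spreadsheet. Export a file listing to get started, then give each scan a row with its path, date, specimen, stage, genotype, target in each channel, objective and a quality note. Record the channel targets first, since the microscope saves the lasers but usually not what you stained. Start with data headed for a paper, and add a small JPEG projection per scan so people can browse without opening 50 GB.

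Aim for three copies, with one off-site: the server, its backup, and the desktop drive, updated monthly and otherwise unplugged. If no server is available, a four-bay NAS with nightly cloud backup works well, though RAID alone isn't a backup. OMERO is worth using if your imaging core already runs it. Whichever you choose, test restoring a scan twice a year.

Give the student read-only access to existing data, their own writable folder, and a one-page guide requiring same-day upload and indexing. Asking them to find three scans unaided will show you whether the system works.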